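To identify genes that switch on without new protein, researchers stimulate cells while blocking protein synthesis. Some genes are suppressed at first but recover, probably through stress signals and missing repressors, so one late sample misclassifies them. More generally, groups that finish together may have travelled very different routes.

**Exercise**

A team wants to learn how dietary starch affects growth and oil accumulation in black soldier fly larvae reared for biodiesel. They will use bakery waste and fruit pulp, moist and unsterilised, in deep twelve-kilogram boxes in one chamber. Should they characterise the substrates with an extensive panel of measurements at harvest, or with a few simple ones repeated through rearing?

**Solution**

The harvest panel is the late gene sample, and substrate temperature is the quantity that can catch up. One feed may heat early and the other only as its larvae grow. The team would assume equal temperatures and credit starch with differences that heat may have helped produce.

Choose repeated measurements. Self-heating can put diets over 20 °C apart mid-trial, and no harvest panel excludes that. Record core temperature and pH in every box at least daily from setup, and plot them beside sampled larval weights. If the temperature curves separate, report a combined effect of feed and conditions. When only one diet runs hot, statistical adjustment cannot reliably untangle them.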